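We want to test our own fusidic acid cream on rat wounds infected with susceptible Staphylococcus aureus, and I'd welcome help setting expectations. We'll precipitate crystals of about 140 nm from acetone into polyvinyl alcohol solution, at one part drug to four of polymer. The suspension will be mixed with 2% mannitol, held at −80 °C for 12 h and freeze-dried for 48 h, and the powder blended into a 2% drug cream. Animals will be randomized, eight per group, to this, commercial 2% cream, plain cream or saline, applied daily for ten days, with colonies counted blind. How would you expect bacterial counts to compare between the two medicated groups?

Both creams contain 2% drug, so any difference depends on delivery. Fusidic acid dissolves poorly in water, and 140 nm crystals offer far more surface than conventional particles. They should replenish dissolved drug faster as exudate removes it and proteins bind it.

Freezing and drying could aggregate the crystals, but erasing that advantage would require largely irreversible growth towards micron sizes. A fourfold excess of polyvinyl alcohol coats and separates the particles, while mannitol supports the cake, even if it crystallises. Modest enlargement is plausible, but wholesale loss of the fine dispersion is unlikely. Sizing the redispersed powder would confirm this.

A second consideration is that commercial cream already works well against susceptible staphylococci. If both treatments drive counts to the detection limit, a delivery advantage will be hidden. Ten days could narrow the gap, although this mainly bacteriostatic drug often leaves recoverable organisms in wound tissue.

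The likeliest result is that both medicated groups have much lower counts than plain cream or saline, with the nanocrystal cream lower than the commercial one. That advantage should be modest beside the effect of treatment itself, and may be clearest at intermediate sampling times, before either group approaches clearance.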